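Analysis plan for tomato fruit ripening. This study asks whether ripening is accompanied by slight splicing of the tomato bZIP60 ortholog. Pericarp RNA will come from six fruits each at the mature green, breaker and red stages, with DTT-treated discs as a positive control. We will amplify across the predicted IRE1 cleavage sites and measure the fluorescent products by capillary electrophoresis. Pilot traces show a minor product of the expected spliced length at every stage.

**Background.** The primary outcome will be signal in excess of a genomic DNA control. In Arabidopsis, unspliced bZIP60 alone yields some spliced-length PCR product, probably owing to its double hairpin, and no-RT controls miss this. Its occurrence in tomato is unconfirmed, so we will measure it. After checking that genomic DNA gives the same unspliced amplicon, we will include replicates at matched template input in every PCR and capillary run.

**Quantification.** Template dilutions will determine the scale. If both peaks are linear, percent spliced will be 100 × (f − b) / (1 − b), where f and b are the spliced-length molar fractions for fruit cDNA and genomic DNA. If the unspliced peak saturates, percentages would be inflated, so we will interpolate copies from identically processed spliced RNA standards. We will multiply by the cDNA dilution, divide by micrograms of RNA and subtract the equivalently scaled genomic background.

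**Decision rule.** Detection requires a signal three standard deviations above mean background, with clearly positive DTT discs. Other stages will be described as having no splicing detected above background.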